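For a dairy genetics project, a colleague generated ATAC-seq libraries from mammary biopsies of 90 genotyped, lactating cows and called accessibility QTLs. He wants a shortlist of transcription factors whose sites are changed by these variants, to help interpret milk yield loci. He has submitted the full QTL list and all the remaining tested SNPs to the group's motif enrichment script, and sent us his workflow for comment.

Most people would start with this single comparison, then perhaps add GC matching. It is worth keeping for ubiquitous factors. However, a biopsy mixes secretory, myoepithelial, stromal and immune cells. A myoepithelial factor's few QTLs get diluted by everything else, with or without matching.

He should borrow a single-cell ATAC atlas of lactating bovine gland, from any herd, or profile a little tissue himself. From it he should list each cell type's accessible regions, treating shared ones separately. Then he should rerun the test per list, **filtering both input files to those regions**. Filtering the QTLs alone would mistake a lineage's usual motifs for genetic effects.

In each run, he should count SNPs whose alleles differ in motif score by more than 2, also trying adjacent thresholds, and compare QTLs with controls by Fisher's exact test. The correction must cover every motif in every run.

Support for this strategy is narrow, so a matched pooled run is a useful comparison. Shortlisted factors should be expressed in the implicated cells and will still need binding evidence.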